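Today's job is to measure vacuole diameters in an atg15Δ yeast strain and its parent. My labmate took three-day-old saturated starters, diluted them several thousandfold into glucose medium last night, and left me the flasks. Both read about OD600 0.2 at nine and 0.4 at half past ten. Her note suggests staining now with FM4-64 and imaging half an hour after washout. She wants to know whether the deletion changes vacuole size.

A doubling in ninety minutes means these cells are growing exponentially, many generations removed from their starters. Had she handed me early stationary cultures, I would allow about 3 hours for dye to reach the parent's vacuoles and time atg15Δ separately, because its labelling is often unfinished even then. That delay depends on the cells' state during staining, and mine are dividing briskly. I will follow her note: pulse, wash, chase for 30 minutes, and measure each vacuole at its widest focal plane.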